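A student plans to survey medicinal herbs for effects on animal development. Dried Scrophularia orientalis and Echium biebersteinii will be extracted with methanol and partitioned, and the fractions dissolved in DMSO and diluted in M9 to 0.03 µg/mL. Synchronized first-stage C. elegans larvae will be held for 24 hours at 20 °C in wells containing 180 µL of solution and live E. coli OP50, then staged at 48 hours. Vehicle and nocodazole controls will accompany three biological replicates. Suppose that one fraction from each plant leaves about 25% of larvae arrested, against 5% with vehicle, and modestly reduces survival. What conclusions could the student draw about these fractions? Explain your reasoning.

Because the larvae depend on live OP50, I would first ask whether an antibacterial fraction could arrest them by reducing their food. That would require a substantial loss of edible bacteria. At 0.03 µg/mL, each well holds only 5.4 ng of extract, and crude plant fractions generally need concentrations roughly a thousand times higher or more to inhibit E. coli. OP50 also barely grows in M9 without a carbon source, so the food supply is essentially what was added. With equal, ample inocula, starvation is an unlikely explanation.

DMSO and handling are covered by the matched vehicle control, and its 5% background cannot account for 25% arrest. The remaining ambiguity is that a single staging cannot separate permanent arrest from severe delay. Scoring dead larvae separately and checking the small survivors a day later would settle that, although either outcome is a developmental effect.

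The student could reasonably conclude that one fraction from each plant contains material that impairs C. elegans larval development, raising arrest by about 20 percentage points and modestly reducing survival. Activity at such a low concentration makes both worth a dose series and further separation. The result does not identify the compounds, show that they act like nocodazole, or establish effects in other animals.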